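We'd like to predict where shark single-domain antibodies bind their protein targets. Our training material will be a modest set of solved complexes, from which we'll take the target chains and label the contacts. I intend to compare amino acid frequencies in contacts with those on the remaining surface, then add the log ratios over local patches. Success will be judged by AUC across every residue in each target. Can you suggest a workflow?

I would widen your background to all non-contact residues, including the interior. For antigen chains from conventional antibody complexes, surface-only tables give lower all-residue AUC. With propensities alone, the penalty approaches a tenth at a 10% relative accessibility cutoff, and a refitted exposure term recovers it only partly. Expect the same direction with shark domains, but check it.

Group the targets by homology. In each training fold, calculate log(contact frequency/background frequency) per amino acid. Add these within roughly 22 Å between Cα atoms, with weights declining from 1 to 0.2 and no smoothing along the sequence. Subtract a tuned side-chain half-sphere neighbour count.

For the check, score identical held-out families using the full table, a 10% filtered table, and about twenty tables randomly thinned to the filtered contact and background counts, each with and without refitted exposure. If filtering trails nearly all the thinned tables, sample size alone cannot explain its loss. If thinning hurts similarly, retest when you have more structures. Use the full table unless filtering beats it consistently across families.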